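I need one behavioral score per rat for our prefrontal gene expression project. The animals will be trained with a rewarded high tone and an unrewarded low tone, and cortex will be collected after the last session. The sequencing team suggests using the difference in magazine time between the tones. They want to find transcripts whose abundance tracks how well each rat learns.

Every correlation will depend on how I rank the individuals. A rat can discriminate clearly in entries or latency and scarcely at all in time, so the proposed score could put a learner at the bottom. A convincing group curve won't protect me, since a large group's average shows simple discrimination in every measure even while individuals disagree.

I'll calculate three tone differences per rat, using entries, percent time and cue duration minus latency. Time and latency generally agree fairly well, whereas entries follow them only loosely, so I particularly don't want to drop entries.

What about the request for one number? I could standardize the trial values within each rat and take its first principal component. That recovers overlooked learners, but each rat gets different weights, which makes it an awkward common ruler. It can only be a supplement. Before describing rats with low expression as poor learners, or merely different responders, I need separate evidence of what they know.

I'll send the team all three scores, account for the extra comparisons, and schedule an independent learning test before tissue collection.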